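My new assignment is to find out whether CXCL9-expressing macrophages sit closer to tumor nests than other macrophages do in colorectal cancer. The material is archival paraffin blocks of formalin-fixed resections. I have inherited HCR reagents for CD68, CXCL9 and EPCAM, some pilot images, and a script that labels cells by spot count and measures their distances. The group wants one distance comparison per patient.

Every distance depends on the cell labels being right. Archival tissue needs bright spots, yet a full night with the usual 60 nM hairpins can deposit signal where there is no target. False macrophages could blur a real spatial difference, and false EPCAM cells in the stroma would shorten distances to the nearest tumor cell. Brief amplification could instead lose real cells in the autofluorescence.

My first job is therefore to tune the hairpins. I will begin at 6 nM each and still allow 12 to 16 hours. With three targets, that means 1 µL of each of six 3 µM stocks, separately heated and cooled, plus 494 µL of amplification buffer.

That dose is only one lab's recommendation. Before using the cohort, I will stain serial sections at 6, 20 and 60 nM, with and without probes, and leave one free of hairpins. Running the script on the controls will show how many false cells appear and where. I will take the lowest dose that retains known positives for all three markers.

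Only after removing autofluorescent cells and checking that CD68 and EPCAM rarely coincide will I calculate distances.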